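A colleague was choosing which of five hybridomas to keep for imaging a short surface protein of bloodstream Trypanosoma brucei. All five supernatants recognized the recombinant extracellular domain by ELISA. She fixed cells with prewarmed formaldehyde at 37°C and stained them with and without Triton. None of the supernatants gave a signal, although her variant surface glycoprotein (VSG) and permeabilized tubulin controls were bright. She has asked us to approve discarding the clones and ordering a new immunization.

Keep the clones until they have been screened on cells chilled before fixation. Formaldehyde at 37°C can make a protein beneath the VSG coat undetectable even with a good antibody. The probable cause is that mobile VSG molecules are linked into a cover over shorter proteins. Her Triton samples do not exclude this, because the cover survives lipid extraction. Nor do her controls, which stain after either warm or cold fixation.

For the repeat, she should have the centrifuge at 4°C and two solutions on ice: 6% paraformaldehyde, and PBS at pH 7.5 with 10 mM glucose and 40 mM sucrose. The glucose guards against coat shedding. She should dilute the warm culture at once with five volumes of the cold buffer, spin at 4°C, discard the supernatant and wash cold again to clear serum. Only then should she resuspend gently in ice-cold buffer and add an equal volume of fixative, for 10 minutes at 0°C in a final 3%. Fixing at room temperature is not a safe compromise.

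After two cold washes, the cells can settle on poly-lysine. An hour's block in 5% BSA with 0.1 M methylamine and the staining can both follow at room temperature.

Shielding has been described for very few proteins, so she should test each supernatant on cells fixed at 0°C and 37°C, with and without 0.1% Triton, at the same imaging settings. She should add ISG-70, a known coat-shielded protein, to her controls. Staining that needs cold fixation but no detergent would suggest an external epitope under the coat. Staining everywhere would suggest an exposed epitope, and dependence on detergent an internal one.

A clone worth expanding should also leave null cells unstained. Before publishing a location, she should compare with a fluorescent fusion to exclude redistribution on chilling, and verify surface exposure with a non-penetrating label.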